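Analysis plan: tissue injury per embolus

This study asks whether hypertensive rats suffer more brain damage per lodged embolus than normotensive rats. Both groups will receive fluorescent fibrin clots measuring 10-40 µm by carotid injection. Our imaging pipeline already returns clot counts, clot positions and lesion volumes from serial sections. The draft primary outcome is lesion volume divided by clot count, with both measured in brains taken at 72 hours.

The denominator will instead come from separate animals in each group, collected immediately after injection. Fibrin emboli of this size can be gone from rat vessels and parenchyma within a day, and their longer survival in mice is a poor guide. Dividing by a 72-hour count could mean dividing by zero.

First, we will pilot our preparation in both groups, sampling at once and after 1, 3, 6 and 24 hours. This schedule is unvalidated, and the evidence for fast clearance is sparse and may depend on the preparation. The initial sample will confirm clot arrival and label survival.

Second, all rats will receive the same known number of differently colored polystyrene beads with their clots. Animals with few or no beads will be excluded as delivery failures. Because beads cause occlusion and leakage, we will use a low dose and include bead-only controls.

Third, both particles will be counted in the same sections. The fraction remaining is the clot-to-bead ratio at a given time divided by the initial ratio, although fragmentation can bias it upward. Direct clot measurements will be scheduled while enough remain.

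Fourth, we will estimate each 72-hour animal's original clot burden as its bead count multiplied by its group's initial clot-to-bead ratio. Lesion volume in the same tissue will be divided by that estimate.

Fifth, intravenous lectin and laminin staining will place particles in the lumen, outside it but within laminin, or beyond laminin. For brains without clots, we will state the tissue volume examined and leave clot proportions undefined. Extravasation over days will be reported for beads alone.

Finally, retained beads without fibrin will indicate clearance only if the initial control is positive. Assigning a route would need early or live imaging, or impaired fibrinolysis. We will not assume similar timing for larger, lysis-resistant, calcified or cholesterol emboli.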